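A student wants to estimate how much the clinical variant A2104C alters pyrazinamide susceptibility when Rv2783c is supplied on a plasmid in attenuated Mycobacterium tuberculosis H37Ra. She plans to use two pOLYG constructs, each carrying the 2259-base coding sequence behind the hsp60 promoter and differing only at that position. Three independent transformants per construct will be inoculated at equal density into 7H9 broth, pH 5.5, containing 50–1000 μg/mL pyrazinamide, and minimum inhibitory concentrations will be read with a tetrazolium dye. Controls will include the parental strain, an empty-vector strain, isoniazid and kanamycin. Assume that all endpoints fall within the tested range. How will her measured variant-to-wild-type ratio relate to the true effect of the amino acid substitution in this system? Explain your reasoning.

Let's start with what differs between the two strains. Could unequal expression masquerade as an effect of the substitution? We have the same backbone, promoter and translation start, and the single change lies in codon 702, near the end of the gene, where it is unlikely to alter initiation or message stability much. We would probably need a substantial, consistent expression difference to move the MIC by a dilution step. An occasional copy-number change or hsp60 promoter rearrangement should instead appear as a discordant transformant.

Next we ask what broth MIC testing assumes. It was developed for drugs that work near neutral pH and tolerate modest inoculum differences. Pyrazinamide needs acid and bacterial activation, and dense inocula weaken it. Here we have pH 5.5, matched inocula and a host with functional pyrazinamidase. Acid may reduce growth and dye reduction, but it should affect both strains similarly, and the endpoints are all in range.

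Finally, classic complementation assumes a host lacking the gene, whereas ours retains chromosomal Rv2783c. That could mask a recessive effect if we were extrapolating to a clinical isolate carrying only the variant. Her question, however, concerns the plasmid-supplied gene. The resident copy is part of that system in both arms, and the empty vector shows what extra gene dosage does.

We should therefore expect her ratio to approximate the substitution's true effect in this system, within the resolution of the dilution series, with no substantial bias in either direction.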